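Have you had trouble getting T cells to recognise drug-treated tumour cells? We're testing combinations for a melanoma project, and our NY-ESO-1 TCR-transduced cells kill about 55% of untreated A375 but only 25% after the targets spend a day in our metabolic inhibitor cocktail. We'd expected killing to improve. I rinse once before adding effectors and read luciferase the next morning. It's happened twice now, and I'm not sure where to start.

I'd suspect drug carryover first, since one rinse can leave enough metabolic inhibitor to suppress T cells overnight.

1. Wash three times. To test carryover, incubate medium on treated, once-rinsed targets for a few hours, then transfer it to an untreated killing assay. If it suppresses killing, add a two to four hour washout.
2. Check the readout. Firefly luciferase depends on ATP, so normalise to identically treated targets without effectors, match live target numbers and confirm by flow cytometry.
3. Check recognition. Stain HLA-A2 and pulse targets with NY-ESO-1 peptide. Restored killing suggests reduced antigen presentation.

If killing stays low despite normal interferon-γ release, the targets may have become resistant to killing. Leave out one drug at a time to find the component responsible.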